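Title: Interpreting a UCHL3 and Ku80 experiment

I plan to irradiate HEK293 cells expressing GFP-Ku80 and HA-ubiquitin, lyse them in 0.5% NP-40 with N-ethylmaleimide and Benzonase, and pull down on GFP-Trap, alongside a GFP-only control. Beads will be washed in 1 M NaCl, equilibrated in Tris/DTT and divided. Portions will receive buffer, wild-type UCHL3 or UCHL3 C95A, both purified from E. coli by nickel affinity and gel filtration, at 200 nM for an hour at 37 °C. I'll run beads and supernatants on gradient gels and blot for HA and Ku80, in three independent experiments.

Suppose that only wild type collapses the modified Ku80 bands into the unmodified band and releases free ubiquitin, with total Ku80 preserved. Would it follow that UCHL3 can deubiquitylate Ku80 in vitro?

Treating a bead-bound substrate with purified enzyme assumes that the enzyme can reach the linkage and that nothing else on the beads does the cutting. The first point deserves thought, because UCHL3 has a loop across its active site and prefers ubiquitin attached to small or flexible partners. Ku80 is large and folded. That would make a negative result hard to interpret, but it cannot cancel a positive one, since attachment sites may lie in accessible, flexible regions.

Could another enzyme be responsible? N-ethylmaleimide irreversibly disables cysteine deubiquitylases from the lysate, and the later DTT quenches leftover reagent without reviving them. High salt removes many passengers, and any surviving metalloprotease would also be present in the buffer and C95A portions. A bacterial contaminant should likewise appear in the identically purified mutant. Activity confined to wild type therefore points to UCHL3's catalytic cysteine.

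Next we ask whose ubiquitin is being removed. Ku70 can remain bound to Ku80 in high salt, so HA signal or free ubiquitin alone could come from a partner. However, we are also watching the modified Ku80 bands collapse into unmodified Ku80, which stripping a partner would not cause. Preserved total Ku80 argues against degradation, and examining the supernatants covers loss from the beads. UCHL3 can also cleave NEDD8, but the HA readout and released ubiquitin support ubiquitin removal.

The tags deserve a moment too. Some ubiquitin could sit on GFP, but the GFP-only control gauges that tendency, and it would be a stretch for every modified band to reflect the tag alone. An hour at 200 nM is a reasonable exposure for testing capability, and we are making no claim about selectivity or what happens inside cells.

I am fairly confident that the conclusion would follow, with little risk that contamination, degradation or a binding partner explains the whole pattern. We should go ahead as planned and read that outcome as showing that UCHL3 can deubiquitylate Ku80 in vitro.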